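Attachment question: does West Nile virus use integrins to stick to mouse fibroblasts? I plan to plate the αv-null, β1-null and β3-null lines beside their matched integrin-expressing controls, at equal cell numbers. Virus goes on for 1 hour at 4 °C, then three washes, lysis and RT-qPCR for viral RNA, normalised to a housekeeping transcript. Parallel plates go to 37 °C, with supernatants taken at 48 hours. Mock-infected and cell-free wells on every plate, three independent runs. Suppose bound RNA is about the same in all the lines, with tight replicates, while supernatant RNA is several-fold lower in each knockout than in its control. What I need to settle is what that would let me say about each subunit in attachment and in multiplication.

Your cold incubation largely prevents uptake, so the first assay measures surface binding per cell, while the 48-hour sample sums up entry, replication, release and spread. Provided bound RNA is well above the cell-free wells, the two can separate attachment from what follows.

One concern is that permanently deleted lines might display more of another integrin and so hide a binding defect. Subunits do change partners, and β1-null cells, for example, still have αvβ3 and αvβ5. But to mask a major role, compensation would have to bring binding back almost exactly to control levels in three different knockouts, while failing to restore virus output in any of them. It is more likely that most binding uses other molecules, such as glycosaminoglycans. Overlap between integrins remains possible because no line lacks them all, but that doesn't undermine a claim that each subunit is individually dispensable.

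The other concern is that supernatant RNA isn't corrected for cell number, and integrin loss can impair adhesion and growth. To explain the whole result, each knockout would need several-fold fewer cells by 48 hours despite equal plating. That is unlikely across all three and would be obvious under the microscope, though a count at harvest is worthwhile, especially for β1.

You could therefore say that none of αv, β1 or β3 is individually required for measurable attachment to these fibroblasts, and that each supports efficient multiplication, measured as released viral RNA, most likely after binding. The result wouldn't tell you whether the affected step is internalisation, replication, release or spread, or whether the virus touches an integrin directly. Nor are these necessarily three separate contributions, since deleting αv also removes surface αvβ3, so those two knockouts may be reporting loss of the same heterodimer.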